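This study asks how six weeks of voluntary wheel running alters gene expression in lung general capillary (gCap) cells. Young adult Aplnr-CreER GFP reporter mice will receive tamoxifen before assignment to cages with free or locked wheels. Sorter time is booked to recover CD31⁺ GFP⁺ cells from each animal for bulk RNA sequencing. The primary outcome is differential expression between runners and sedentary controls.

A difference between groups could reflect which cells were recovered, so gate validation will precede sequencing. The reporter reaches arteries and veins, which hold a few percent of labeled cells in sections. Very small vessels may be undercounted, and purity in the collection tube has not been established. Unequal carryover could therefore appear to be an exercise response, even with abundant Gpihbp1, which labeled venules share.

**Pilot.** Viable CD31⁺ GFP⁺ singlets lacking CD45, EpCAM and Ter119 will form the starting pool. Using fluorescence-minus-one controls, we will draw a provisional CD157⁻ Kit-high gate and save the starting pool, selected cells and excluded cells from both housing conditions.

**Decision rule.** We will adopt this unproven gate only if Slc6a2, Amigo2 and Gja5 decline relative to the starting pool while Aplnr is maintained. These venous and arterial transcripts provide a test independent of the stains. Stringency will increase until they plateau or RNA yield becomes inadequate.

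**Fallback.** Without that depletion, findings will be attributed to gCap-enriched Aplnr-lineage endothelium, and gCap-specific claims will await single-cell profiling.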